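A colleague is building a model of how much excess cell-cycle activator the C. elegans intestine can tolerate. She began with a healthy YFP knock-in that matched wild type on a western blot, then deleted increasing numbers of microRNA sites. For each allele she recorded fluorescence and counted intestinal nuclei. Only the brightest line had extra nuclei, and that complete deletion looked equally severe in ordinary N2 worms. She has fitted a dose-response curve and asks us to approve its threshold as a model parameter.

The threshold should not go into the model yet, because it describes the YFP fusion. If the tag lowers activity per molecule, more protein is needed to cause extra divisions, and the curve overstates tolerance for the native protein. Neither a healthy parent nor a normal blot excludes this.

The N2 comparison does not settle the matter either. A severe allele can push both forms of the protein well past the threshold. The intermediate alleles, which determine her estimate, are where masking is most likely.

She should recreate those alleles by injecting N2 and count nuclei in both series alongside their parents. She should also confirm by RT-qPCR that each edit changes mRNA similarly in the two backgrounds. She can then refit, plotting untagged nuclear counts against fold derepression from the corresponding tagged lines. That value is background-subtracted mutant fluorescence divided by the tagged parent's, in intestinal cells of the same stage.

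Such masking rests on limited evidence and may not affect this fusion. If the moderate alleles agree across backgrounds, her original curve can stand.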